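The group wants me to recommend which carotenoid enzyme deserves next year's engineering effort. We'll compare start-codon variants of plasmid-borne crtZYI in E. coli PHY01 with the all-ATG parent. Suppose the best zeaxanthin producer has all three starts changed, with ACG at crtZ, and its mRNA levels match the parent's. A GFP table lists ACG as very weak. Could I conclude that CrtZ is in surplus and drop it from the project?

That recommendation would rest on CrtZ having fallen, and I wouldn't have measured it. Start-codon strengths in E. coli differ even among plasmid-borne reporters. A codon that leaves GFP undetectable can beat GTG in lacZ with the upstream parts unchanged, so the table can't supply my CrtZ level.

In this very operon, I could get the direction wrong. With all three starts replaced, ACG or TCA at crtZ goes with severalfold more CrtZ, while CrtI drops severalfold and mRNA holds steady. That doesn't show that ACG initiates better than ATG. The TTG at the second codon of crtZ might act as a start, but the cause remains open.

What I need is protein data. I'll grow three sequence-verified clones each of the producer and the parent, harvest at the same growth phase, and compare CrtZ, CrtY and CrtI by mass spectrometry. I'll keep the good producer whatever its codons look like, and CrtZ stays on the project list while I get those measurements.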